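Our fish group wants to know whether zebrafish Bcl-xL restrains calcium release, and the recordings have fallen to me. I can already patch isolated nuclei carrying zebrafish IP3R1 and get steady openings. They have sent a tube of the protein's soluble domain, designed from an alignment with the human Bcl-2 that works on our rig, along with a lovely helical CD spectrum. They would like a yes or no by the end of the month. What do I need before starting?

Each trace comes from a channel sitting in nuclear membrane, so its opening changes only if the added protein acts there. This tube lacks the C-terminal anchor, which might concentrate or orient the protein at that surface. Purified Bcl-2 manages without one, but human Bcl-xL apparently cannot. That evidence is limited, and neither protein settles the matter for fish, so I must compare both forms myself.

My priority is to make the whole protein, tagged at the N-terminus, and measure its intact mass. E. coli can trim the tail, and the trimmed product would still bind nickel and look normal on a gel.

The spectrum only shows folding. For function, I'll titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, dividing by release without Bcl-xL. If nothing happens, I'll try micromolar doses before calling it inactive.

Then I'll choose a submaximal IP3 concentration, since strong activation can hide inhibition, and record 0.1, 0.3 and 1 µM protein beside vehicle, the soluble domain and our Bcl-2. If the soluble domain is the only protein that fails, the anchor is required in my assay.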